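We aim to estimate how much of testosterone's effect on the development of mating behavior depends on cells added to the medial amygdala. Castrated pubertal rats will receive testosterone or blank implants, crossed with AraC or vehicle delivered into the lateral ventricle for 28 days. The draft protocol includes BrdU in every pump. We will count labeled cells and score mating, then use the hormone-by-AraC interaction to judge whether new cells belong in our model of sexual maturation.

The interaction speaks to the amygdala's new cells only if AraC reduces their number. In rats, ventricular AraC leaves medial amygdala counts about unchanged, although a modest effect is possible. Ventricular BrdU labels few or no cells laterally, even over four weeks of puberty. The draft could therefore wrongly suggest both that there are no new cells and that testosterone acts without them. We will amend it as follows.

1. BrdU will be removed from the pumps and given systemically, which is workable for this nucleus. Following general practice, all groups will receive 50–200 mg/kg intraperitoneally once daily throughout treatment. We will use the lowest dose giving reliable counts without impairing growth, and treat counts as relative.

2. Before the main study, a few AraC and vehicle rats will receive these injections at the intended age, AraC dose and duration.

3. We will count the medial amygdala and a periventricular positive control in each rat. Knockdown for each region will be 1 − (mean AraC count ÷ mean vehicle count).

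4. A fall in the amygdala count will allow the study to proceed. If neither region falls, we will examine the pumps, dose and sample size before repeating the check.

5. If only the periventricular count falls, as we expect, this regimen cannot answer our question. We will try local infusion first, and adopt it only after confirming that it lowers the amygdala count.

6. In the main cohort, we will report regional knockdown alongside the hormone-by-AraC interaction and its confidence interval. Ventricular AraC affects several periventricular nuclei together, so a behavioral change under that route will not be credited to a single nucleus.

We will use the mating data to include or exclude new amygdala cells from the model only when knockdown has been demonstrated in the amygdala itself.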